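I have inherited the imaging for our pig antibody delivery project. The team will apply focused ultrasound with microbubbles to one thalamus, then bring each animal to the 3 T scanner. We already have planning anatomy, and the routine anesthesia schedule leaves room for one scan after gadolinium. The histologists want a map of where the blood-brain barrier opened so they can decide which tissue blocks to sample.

What does this map need? It must separate gadolinium that escaped from gadolinium still circulating. MPRAGE has such strong tissue contrast that weakly enhancing gray matter can disappear into its surroundings. FLASH would even out that background, but its bright vessels could send the histologists to the wrong block.

So I will use T1-weighted 3D variable-flip-angle turbo spin echo, or T1-SPACE. Moving blood loses signal during the echo train, whereas tissue holding gadolinium stays bright. I will start from the vendor's T1 preset with TR 700 ms and TE about 6.4 ms, sizing the field of view for a pig.

I will give 0.1 mmol/kg, choose the scan delay in a pilot, and hold the timing constant. After registration, I will trace enhancement along the entire beam, viewing three planes to exclude slow veins and choroid plexus.

Results differ among labs, and I cannot assume a macaque protocol transfers. I will book extra time initially to compare it with gradient echo, alternating their order and using the untreated thalamus as my reference.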